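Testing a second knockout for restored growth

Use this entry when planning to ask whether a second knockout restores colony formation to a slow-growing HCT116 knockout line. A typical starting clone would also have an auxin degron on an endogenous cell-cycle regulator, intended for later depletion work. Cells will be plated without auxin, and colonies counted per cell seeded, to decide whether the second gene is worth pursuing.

1. List the degron among the clone's mutations, even if the tagged parent grows well. In yeast meiosis, an uninduced tag removes about nine tenths of Ndt80 without TIR1, hardly disturbing normal cells but rescuing about half of spo13Δ cells. How widely this extends to other proteins is unknown.

2. Obtain single and double knockouts, each with and without the tag. This is the essential step, because a tagged pair supports conclusions only about tagged cells.

3. Plate all four together without auxin, so that their colony counts are directly comparable.

4. Blot uninduced tagged and untagged cells at the same cell-cycle stage. Use an antibody to the regulator itself, so that both forms are visible.

5. If the protein is reduced and rescue involves the tag, consider restoring its normal level. Rescue that then vanishes points to dosage.

6. Record the tag as a suppressor if it rescues the single knockout. Pursue the second gene on its own if the untagged double recovers. If only the tagged double recovers, pursue the combination.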